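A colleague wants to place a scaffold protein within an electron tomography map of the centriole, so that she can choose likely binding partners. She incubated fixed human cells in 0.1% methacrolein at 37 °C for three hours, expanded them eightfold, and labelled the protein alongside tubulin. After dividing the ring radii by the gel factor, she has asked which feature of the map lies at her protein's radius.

Repeat the preparation with the methacrolein step cut to 7–10 minutes before assigning any position. After three hours, centrioles stretch only about fivefold inside an eightfold gel. Her radii could thus be some 40% short, moving the protein towards the centre and suggesting the wrong partners. A blanket correction is unsafe because the two rings may not have been restrained equally.

She should keep the concentration and temperature, remove the reagent promptly, and wash three times in PBS for 5 minutes each before embedding. The eightfold gel should contain 12% dimethylacrylamide. Denaturation should run for 90 minutes at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8.

Next, she should average about 20 end-on tubulin diameters at one axial position and divide by an independent native tubulin diameter. Mapping can proceed when that quotient matches the gel factor, labelling is continuous and concentric structures keep their proportions. Evidence for the exact window is slim, so a mismatch calls for testing 3, 7, 10 and 20 minutes.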